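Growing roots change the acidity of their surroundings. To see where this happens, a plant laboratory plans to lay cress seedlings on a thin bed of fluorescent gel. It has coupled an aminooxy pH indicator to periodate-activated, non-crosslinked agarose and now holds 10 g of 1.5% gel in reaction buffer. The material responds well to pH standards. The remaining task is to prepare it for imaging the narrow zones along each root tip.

The indicator must stay attached to the gel, since free molecules can wander and enter the root. Soaking in water is unreliable because a substantial share of the signal can remain mobile for weeks. Periodate activates only the ends of agarose chains, so even a small residue competes with the scarce bound label.

The essential treatment is to dissolve the polymer, which probably frees retained dye, and recover it with acetone. These amounts suit this batch, which contains 150 mg of dry agarose. Exclude light and use solvent-resistant filters.

1. Remove the buffer by filtration, then rinse with 100 mL water, 150 mL acetone and 5 mL DMSO.
2. Allow about 90 minutes for complete dissolution in 20 mL DMSO.
3. Add acetone until dense solid stops forming.
4. Collect the solid, rinse it with 100 mL acetone and leave it overnight in 200 mL acetone.
5. Filter, then rinse with 50 mL water followed by 100 mL acetone.
6. Air-dry for two days and keep sealed at 4 °C.

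A clean wash cannot rule out slowly escaping dye, so test the gel itself by fluorescence recovery after photobleaching. Dissolve some product in boiling water, cast it at 1.5% and cover it with water. Focus a confocal microscope about 100 µm above the glass, take baseline images and bleach a 10 µm spot. Record for about 500 seconds at each of several positions, extending one recording to 1–2 hours.

Calculate R(t) = [I(t) − I₀]/[Ipre − I₀], where Ipre is the baseline intensity and I₀ is the intensity just after bleaching. The plateau estimates the mobile fraction and should be indistinguishable from zero. Otherwise, repeat the dissolution, precipitation and soak.

Evidence covers few dyes, so check each indicator alongside a water-washed positive control. Add seedlings only after purification.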